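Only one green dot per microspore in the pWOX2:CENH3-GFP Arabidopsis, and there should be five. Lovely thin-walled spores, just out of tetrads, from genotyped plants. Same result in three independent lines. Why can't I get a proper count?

Your spores are probably too young, and the single dot is most likely autofluorescence. The pWOX2 reporter usually labels centromeres only from the late uninucleate stage, while young spores can carry one green dot of their own until about the mid-uninucleate stage. Genotyping only confirms that the construct is present, and three lines agreeing fits a staging problem.

The dot and the timing may not be the same everywhere, so image wild-type spores of the same age with identical settings. If they have the dot too, ignore it. In the same session, mount the next three or four larger buds from transgenic and wild-type inflorescences separately, to find where the control dot has gone and reporter dots are clear. Look for enlarged, vacuolate spores with one nucleus and a distinct wall, even though they are less pretty, and for small dots within the nucleus. Stop before the first pollen mitosis, when dots form doublets. Use a 60x or 100x oil objective and take stacks at about 0.3 to 0.5 µm steps, collecting at 500 to 530 nm to limit wall background.

If the dot is absent from wild type and lies on the DAPI-stained chromatin, you could be seeing clustered centromeres or just the brightest of the five. Full stacks of fresh, unsquashed spores at a later stage should separate them.

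If no stage works, check for GFP in a known good line on the same microscope to distinguish weak expression from a detection problem, and use homozygous plants if possible. For a count in the meantime, DAPI-stained meiotic spreads at metaphase II will give you the chromosome number without the reporter.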